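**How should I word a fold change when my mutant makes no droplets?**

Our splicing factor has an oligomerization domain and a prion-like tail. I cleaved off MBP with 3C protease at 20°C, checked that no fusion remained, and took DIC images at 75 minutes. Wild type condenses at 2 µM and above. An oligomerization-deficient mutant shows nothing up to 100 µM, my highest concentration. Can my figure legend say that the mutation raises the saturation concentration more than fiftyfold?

No. For now, write, "The mutant had formed no droplets by 75 minutes, and its threshold was not determined." Without oligomerization, a prion-like protein may need 10–12 hours to condense even though its tag is long gone. Your 100 µM well could contain droplets tomorrow, so even "more than" is unsupported.

If the chambers have been sealed and at 20°C throughout, reimage them. Otherwise, set up again:

1. Concentrate the mutant with MBP attached, and extend its series to 300 µM or more if you can.
2. Add 3C and seal straight away, since drying would concentrate the protein.
3. **Wait at least 12 hours, then score mutant and wild type at the same time.** This step matters most.
4. Check at 24 hours, and extend the wait if the boundary is still dropping. Twelve hours is a starting point drawn from one protein family and does not guarantee equilibrium.

Count round droplets only, excluding fibrils and clumps. Give each apparent threshold as the interval between the highest clear and lowest positive concentrations, with time, temperature and buffer. Base your fold change on those intervals.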